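A cell biologist naturally assumes that a fluorescent marker just watches. Yet markers for the membrane lipid PI3P hold on to that lipid, and the cell's central recycling compartment disperses. Cargo still leaves at its usual rate, so nothing seems amiss.

Pharmacologists meet something similar with bafilomycin, which blocks cellular self-digestion so that turnover can be measured. It also raises an initiation signal in fed cells, probably through reactive oxygen, and so can make starvation's effect look small. In both cases, measuring has moved the baseline.

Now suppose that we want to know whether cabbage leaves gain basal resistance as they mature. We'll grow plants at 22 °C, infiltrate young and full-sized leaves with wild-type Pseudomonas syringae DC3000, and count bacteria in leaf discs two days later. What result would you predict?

Our bacterium stands where the marker and the drug stood, and the leaf's defense is the process being moved. DC3000 releases coronatine, which turns down salicylic acid responses. If mature leaves depend on those for an advantage, the counts will be too alike, and we may wrongly decide that age is irrelevant.

In Arabidopsis, wild-type growth can be equal at both ages while a coronatine-deficient mutant grows more in young leaves. Suppressed defense is the probable explanation, though labs don't all get the same result. For cabbage, then, we have a suspicion to test.

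Unlike a drug, our probe multiplies, so lowering the dose won't cleanly remove its influence. Infiltrate an existing coronatine-deficient mutant alongside its parent, piloting OD600 0.0002. Match day-zero counts, sample at 48 hours, and run three experiments. If masking occurs, you should see an age gap with the mutant that shrinks or vanishes with the wild type.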